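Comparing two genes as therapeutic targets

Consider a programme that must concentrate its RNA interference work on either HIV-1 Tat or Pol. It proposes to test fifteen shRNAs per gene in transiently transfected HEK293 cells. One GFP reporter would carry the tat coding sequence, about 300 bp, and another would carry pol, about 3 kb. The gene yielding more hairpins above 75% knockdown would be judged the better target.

This design confounds the gene with the size of its reporter insert. In these cells, most Pol hairpins achieve less knockdown on an insert of 1.5–3 kb than on one of about 500 bp. With an average deficit of roughly 15 percentage points, many good hairpins fall short of 75%. Tat could therefore win merely because Pol was tested at a disadvantage.

The remedy is to place the Pol sites in separate 425–650 bp fragments after the GFP stop codon, testing each hairpin on its own fragment. Present the Tat sites in similarly sized pieces by including natural flanking sequence. A length effect has not been demonstrated for Tat itself, but matching sizes removes an avoidable difference.

Read both panels by flow cytometry at 48 hours, normalising to an untargeted red reporter and empty vector. Count hairpins that exceed 75% without appreciably altering red. Applying the same normalisation to the original reporters would leave Pol's handicap intact.

Finally, test each panel's leaders on their native transcripts, and commit the programme to the gene with the stronger confirmed hairpins.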